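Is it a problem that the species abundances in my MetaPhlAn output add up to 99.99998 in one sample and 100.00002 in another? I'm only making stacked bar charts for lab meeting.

No, that's just rounding. MetaPhlAn reports each abundance to about five decimal places, so adding many species leaves totals a hair above or below 100. The difference will be invisible on a chart, and you can plot the values as they are.

If you use ggplot2, a hard axis limit of 100 can drop a bar segment that reaches 100.00002, so use coord_cartesian(ylim = c(0, 100)) or leave the limit unset. Showing the top 10 to 15 species and pooling the rest as "Other" will keep the bars readable.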